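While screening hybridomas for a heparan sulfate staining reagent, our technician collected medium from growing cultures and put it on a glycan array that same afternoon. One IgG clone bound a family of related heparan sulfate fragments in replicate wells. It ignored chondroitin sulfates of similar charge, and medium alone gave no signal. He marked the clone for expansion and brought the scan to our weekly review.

A hasty reviewer might dismiss these charged spots as a sign of damaged antibody and throw away a useful clone. That concern applies to IgG frozen without stabilizer or exposed to acid during purification. Both can create false array binding, and acid damage can show up on glycosaminoglycans. His antibody came straight from the culture that day, so it experienced neither treatment. The pattern also follows structure, since similarly charged chondroitin sulfates stayed dark.

He should proceed as he planned. He can subtract background, average the replicates and record which fragments bind. He should then expand the culture, bank cells and subclone by limiting dilution. Retesting the subclone supernatants at several dilutions will show which retain the pattern, although brightness alone will not rank affinity because IgG concentrations differ. As with any new staining reagent, he should confirm the target independently, for example by staining cells with and without heparinase treatment.

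Nothing here calls for repeating the screen with a stabilizer, and the review approves the clone for expansion.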